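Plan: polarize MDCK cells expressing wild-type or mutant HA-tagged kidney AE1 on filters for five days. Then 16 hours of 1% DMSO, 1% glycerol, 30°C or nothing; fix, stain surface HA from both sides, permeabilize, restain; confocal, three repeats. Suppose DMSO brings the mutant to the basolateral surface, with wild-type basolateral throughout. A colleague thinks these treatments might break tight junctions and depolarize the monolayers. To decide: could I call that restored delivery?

The readout is where HA can be reached before permeabilization, with the second stain showing the intracellular pool. Restored delivery should appear as basolateral surface signal in treated mutant cells that is missing from untreated ones.

Could junction damage produce that picture? It would have to do so either by letting antibody reach protein that was already on the surface, or by letting the apical and basolateral domains mix. Antibody goes on from both sides in every condition, so both surfaces are already accessible and a leak between cells adds little. Opening junctions also does not expose protein held inside the cell. If the domains mixed, AE1 should spread over the apical surface as well, giving an unpolarized pattern.

The wild-type cells test this directly. They have the same five days on filters, the same 16-hour treatments and the same staining, and their AE1 stays basolateral throughout. The treated mutant is itself basolateral too. Neither observation fits monolayers that have lost polarity. The treatments are also mild for established MDCK monolayers: 1% DMSO or glycerol adds roughly 110 to 140 mM of a permeant solute, and 30°C is modest cooling. Some change in electrical resistance is possible, but that would not move a retained protein selectively to the correct membrane.

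For the figure, show XZ sections of wild-type and mutant, with and without DMSO, at matched settings, and give surface signal relative to total staining for each of the three repeats. That will show how complete the rescue is.

Decision: yes. With the mutant reaching the basolateral surface after DMSO and wild-type remaining correctly polarized, I can call it restored basolateral delivery of mutant kidney AE1 in these cells.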